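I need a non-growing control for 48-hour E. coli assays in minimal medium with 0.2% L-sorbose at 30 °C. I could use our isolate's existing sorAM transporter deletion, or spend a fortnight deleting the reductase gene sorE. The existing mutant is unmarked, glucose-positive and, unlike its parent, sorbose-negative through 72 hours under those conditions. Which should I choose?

Removing an importer closes just one way in, and a process can continue if a second exists. Indeed, E. coli lacking sorAM can grow on sorbose, probably through other phosphotransferase systems, which is why sorE is normally the safer single deletion.

For that to spoil my control, though, some other carrier must admit enough sugar to support growth in this isolate, in this medium. Our mutant stays negative at my concentration and temperature for a day longer than the assay lasts, so no such carrier is doing so.

A new construct would gain me nothing. I'll streak out the sorAM strain and run it beside the parent for 48 hours.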